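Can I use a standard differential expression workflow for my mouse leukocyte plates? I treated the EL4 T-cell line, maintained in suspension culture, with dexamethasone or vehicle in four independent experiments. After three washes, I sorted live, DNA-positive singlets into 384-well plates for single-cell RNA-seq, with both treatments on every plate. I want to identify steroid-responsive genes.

Each well's counts come from whatever RNA arrived in the sorted droplet. When the starting material is blood, surviving red cells can share that droplet with a leukocyte, adding enough globin to warrant a per-well covariate. Your EL4 cells grew as a cultured line, so there were no red cells to accompany them.

Go ahead with the standard workflow. Filter on depth, detected genes and mitochondrial fraction, sum counts by experiment and treatment, and test treatment with experiment as a blocking factor. You do not need a globin term.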